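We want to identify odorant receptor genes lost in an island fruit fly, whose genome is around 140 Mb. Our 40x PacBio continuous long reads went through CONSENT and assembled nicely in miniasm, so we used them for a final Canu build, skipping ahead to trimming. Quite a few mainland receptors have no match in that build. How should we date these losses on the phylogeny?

Your Canu build bypassed Canu's own correction. Using CONSENT in its place can drop around a third of an assembly and cut contiguity over tenfold, even when miniasm does well, so your losses may be artifacts. This is not established for flies, so compare your assembly length with 140 Mb. Then rerun Canu from raw reads. Also try raw-read miniasm plus polishing against your existing draft, as correction can fragment that too. Choose by completeness, contiguity and accuracy on these real reads, and repeat the receptor search before dating anything.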